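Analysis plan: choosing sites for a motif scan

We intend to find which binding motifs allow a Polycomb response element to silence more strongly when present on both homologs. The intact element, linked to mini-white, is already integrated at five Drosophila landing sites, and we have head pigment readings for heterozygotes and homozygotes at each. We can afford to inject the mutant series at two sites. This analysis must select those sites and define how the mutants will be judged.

Site selection will wait until we have the empty reporter at all five positions. Mini-white alone may double in homozygotes at one position and rise many times more at another, so ranking the existing ratios could discard a site with strong pairing-sensitive silencing (PSS). Evidence on the size of this excess is limited, and we will borrow no baseline.

At each site, we will assay both lines together in both zygosities, matching age and sex and extracting 30 to 50 heads per replicate. We will calculate:

PSS score = (element heterozygote / element homozygote) / (empty heterozygote / empty homozygote).

Intervals will include uncertainty from all four means. We will report those means and the empty/element pigment ratio for each zygosity, flagging readings near background.

We will choose two sites with high, well-determined scores. Each mutant will be scored against its own site's empty reporter and compared with the intact element there. A motif will count as contributing to PSS if its mutation moves the score toward 1 at both sites.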